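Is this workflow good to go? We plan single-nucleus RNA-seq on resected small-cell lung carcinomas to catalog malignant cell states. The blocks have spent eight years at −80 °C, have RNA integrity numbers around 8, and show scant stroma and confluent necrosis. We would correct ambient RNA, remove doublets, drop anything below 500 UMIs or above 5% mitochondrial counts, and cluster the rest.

Most readers will worry about eight years in a freezer, but your integrity numbers answer that. I would look instead at dropping profiles on one number before learning what they are. A limit tuned to familiar specimens excludes legitimate unfamiliar ones, and leaves a population that looks reassuringly conventional. In virtual drug screening, keeping only protein models that bind a compound in the expected orientation can discard the model that would have screened best.

With confluent necrosis, your unfamiliar specimens may be nuclei from dying regions, and your catalog could omit their states altogether. In anaplastic thyroid carcinoma, such tissue can give mitochondria-rich profiles that make up most of a sample and include much of the malignant compartment. Whether your lung tumors behave that way needs checking.

Run the first libraries with a limit of about 50%. Subcluster the mitochondria-rich nuclei and look for neuroendocrine markers and tumor copy-number changes, then stain neighboring sections for cleaved caspase-3. Go back to 5% if the extra profiles are featureless and follow bad preparations. If they have adequate counts, clear lineages and matching death in the sections, include them under their own label.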